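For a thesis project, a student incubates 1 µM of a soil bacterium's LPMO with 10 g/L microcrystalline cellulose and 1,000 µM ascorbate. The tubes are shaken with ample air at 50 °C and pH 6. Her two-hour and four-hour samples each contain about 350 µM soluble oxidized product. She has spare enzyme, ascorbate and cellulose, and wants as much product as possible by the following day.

**Question 1. Do her numbers show that the ascorbate is gone?**

They do not. With approximately one ascorbate consumed per cleavage, soluble product accounts for 350/1,000, or 35%. Insoluble products and side reactions use an unknown further share, but useful reducing power can persist after four hours of warm shaking. Her enzyme may have failed first.

**Question 2. Why shouldn't she add both enzyme and ascorbate to be safe?**

That can give less product than enzyme alone. When reductant is still present, another full dose probably creates excess hydrogen peroxide, shortening the new enzyme's life. Evidence covers few LPMOs, so she must measure the effect on hers.

**Question 3. How should she choose what to add?**

She should split the suspension and compare an untreated control with four additions at their original doses: copper-loaded enzyme, ascorbate, the two together, and cellulose plus ascorbate. After about 20 hours, she should quantify oxidized products and correct for dilution. Recovery with enzyme alone, but with neither enzyme-free addition, indicates inactivation. She should then replace just the enzyme, unless the two together gave more.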